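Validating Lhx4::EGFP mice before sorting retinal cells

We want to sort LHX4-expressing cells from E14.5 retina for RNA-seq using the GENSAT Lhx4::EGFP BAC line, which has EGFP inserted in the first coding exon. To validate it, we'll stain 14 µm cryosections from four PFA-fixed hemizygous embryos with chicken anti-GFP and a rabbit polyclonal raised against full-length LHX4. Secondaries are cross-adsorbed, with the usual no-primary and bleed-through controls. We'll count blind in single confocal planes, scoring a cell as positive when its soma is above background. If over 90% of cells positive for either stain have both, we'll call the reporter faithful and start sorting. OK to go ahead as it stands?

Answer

Agreement between two stains is only persuasive if they could have disagreed, so I'd look at what each one detects. EGFP takes time to accumulate and can outlast the native protein, which matters while retinal cells are rapidly changing identity. However, lag and persistence both produce single-positive cells, and your denominator includes those. Ectopic expression from the BAC integration site should ordinarily lower the overlap too.

A polyclonal against full-length LHX4 could also recognise its close relative LHX3. In mouse retina, though, LHX3 is mainly associated with bipolar cells, which arise later, so I wouldn't hold up an E14.5 experiment over that.

What bothers me is whether the transgene itself makes something the LHX4 antibody can bind. GENSAT constructs are intended to start EGFP at the native initiation codon and terminate the transcript afterwards, in which case it shouldn't. But "in the first coding exon" doesn't establish the exact junction. If some LHX4 coding sequence remains upstream in frame, the reporter carries an N-terminal LHX4 peptide, and your immunogen included that stretch. Even a short peptide could stain well when expressed from a multicopy BAC. Green cells would then look LHX4-positive whether or not they expressed the endogenous gene.

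Nothing in your design would expose this. All four embryos carry the transgene, and the no-primary and bleed-through controls would be clean because the binding would be real. Scoring whole somata makes it worse, since native LHX4 is nuclear, whereas a tagged EGFP would fill the cell and still count. I think this is less likely than not, but it could give you a near-perfect pass for the wrong reason.

I'd run the validation with two changes before sorting. Stain nontransgenic littermates alongside at identical settings, and require nuclear enrichment against DAPI to call a cell LHX4-positive. If transgenic retinas show no extra cytoplasmic staining, have a similar frequency and distribution of positive nuclei, and still exceed 90% overlap, start sorting.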